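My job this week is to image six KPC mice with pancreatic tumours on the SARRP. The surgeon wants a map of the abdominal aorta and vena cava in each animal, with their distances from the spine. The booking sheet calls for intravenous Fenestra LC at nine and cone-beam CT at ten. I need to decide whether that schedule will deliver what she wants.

An hour would be too soon if I had to outline the cancer. These tumours accumulate Fenestra LC and look patchily bright the following day, so for that purpose I would wait 24 hours and contour the whole mass, dim parts included.

However, the surgeon has asked for the aorta and vena cava. Major vessels show at one hour, and none of her measurements needs a tumour boundary. I will keep the booking, inject at nine, scan at ten and measure the vessels' positions from those images.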